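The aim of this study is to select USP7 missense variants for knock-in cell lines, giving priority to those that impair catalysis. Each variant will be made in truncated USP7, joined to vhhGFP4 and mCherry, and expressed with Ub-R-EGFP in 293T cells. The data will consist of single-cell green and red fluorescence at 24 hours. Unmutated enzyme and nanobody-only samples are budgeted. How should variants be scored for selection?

Scores will be anchored to a matched catalytically dead fusion, and all nanobody constructs will carry R35Q. With unmodified vhhGFP4, inactive USP7 can stabilize this reporter almost fully, well beyond the nanobody-only level. A severely impaired variant could therefore be scored as normal. R35Q restores dependence on catalysis while retaining about half the stabilizing activity.

Before scoring, the dead fusion must lie near the mCherry-only baseline. The unmutated enzyme must also be suppressed by 10 μM FT671 applied for at least 16 hours.

Median GFP will be taken within a common mCherry interval where the unmutated enzyme's response is below saturation. Each variant's score will be:

(variant − dead)/(unmutated − dead).

This measures relative reporter rescue and will not be reported as a catalytic rate. Variants expressed too poorly to populate the interval will remain unclassified. Any replacement binder will be tested with dead enzyme before its affinity is altered.

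Variants with reproducibly low scores at matched expression will go forward to knock-in.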